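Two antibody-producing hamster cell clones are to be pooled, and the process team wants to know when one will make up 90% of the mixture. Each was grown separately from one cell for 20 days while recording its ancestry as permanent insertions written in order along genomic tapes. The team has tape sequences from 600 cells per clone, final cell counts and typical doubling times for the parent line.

Start with growth. Cells dividing at rate b and dying at rate d have expected abundance exp(rt), where r = b − d. Without interactions, an equal mixture reaches nine to one after ln(9)/|r₁ − r₂| days. A sampled genealogy identifies r through its branching times, although it cannot separate birth, death and sampling.

Next consider the recording. Because insertions are ordered and permanent, an ancestor can hold only the leading insertions common to all its descendants. One misplaced cell can therefore strip a group's ancestor of nearly every edit. An editing model dates such an ancestor early, and if the topology is locked, it cannot move the offending cell. Early crowding of divisions then resembles fast expansion. This explanation remains untested, but re-dating a fixed UPGMA tree can inflate growth more than twofold.

It follows that topology must move along with times, unless it is independently known. Run SciPhy in BEAST 2 for each clone, with tape-specific rates, unequal insertion probabilities and a 20-day origin. A thousand cells takes around two weeks, and random subsampling trades precision for speed.

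The cheaper alternative avoids reconstructing ancestors at all. Build UPGMA from order-aware distances, multiply all branches by 20/(root height), and fit a birth-death-sampling model to those fixed times. This treats distance as proportional to time, so saturation or drifting editing rates can break it. Dates may run early, and intervals ignore tree uncertainty.

Finally, the model assumes uniform sampling, which sequencing may violate. Estimate an effective sampling fraction and compare with a run fixed at 600/N, where N is the final count, since fixing it can bias r.

These errors are not widely characterized. Check exp(20r) against N and ln(2)/r against known doubling times, including for time-varying fits. Then report both rates with intervals and propagate their posterior draws through the takeover formula.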